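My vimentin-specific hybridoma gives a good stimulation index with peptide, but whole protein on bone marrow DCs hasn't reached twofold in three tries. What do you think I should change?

I'd change how you deliver the protein first, provided your background on unpulsed DCs is low. The peptide response shows that the hybridoma works, so the DCs are probably generating too little of the epitope. One thing to check beforehand is whether your peptide is citrullinated or otherwise modified. If so, the protein needs the same modification, such as PAD treatment with the site confirmed by mass spectrometry.

Otherwise, I'd consider these causes in order:

1. Too little protein is getting in. Vimentin is about 54 kDa, so 10 µg/mL is only 0.2 µM, roughly thirtyfold less than the same mass of a 15-mer. Titrate from 10 to 200 µg/mL with a matched buffer control. It also polymerizes in physiological salt, so check that you aren't losing it when spinning or filtering. Coupling it to beads or making immune complexes can improve uptake.

2. The DCs are too mature to take it up. Use gently handled day 6 or 7 cells, and give them protein for four to six hours before any LPS. Then culture 50,000 DCs with 100,000 hybridoma cells for 20 to 24 hours, leaving the protein in.

3. Background is hiding the response. DCs make their own vimentin and may already present the epitope, which would flatten your index. Compare raw IL-2 from the hybridoma alone and with unpulsed DCs. If the DCs raise it, test MHC class II blockade against its isotype on both unpulsed and pulsed DCs. If the background is blockable, keep the hybridoma and test added protein on monocytes or fewer DCs. You would need vimentin knockdown or knockout DCs to confirm the source.

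4. Processing destroys the epitope or loads it differently. This is common with hybridomas raised by peptide immunization, and would be my first suspect if yours was. Try splenocytes or an MHC-matched B cell line, which process differently.

The quickest test is one plate with equimolar peptide and protein titrations, hybridoma alone and unpulsed DCs, plus a control protein and its hybridoma, such as ovalbumin, to check processing. Include a low peptide dose mixed with your top protein dose to reveal toxicity.

If the controls work and the unpulsed background is low but vimentin still fails, predigest it with a protease that spares your epitope. A response only to the digest suggests a cryptic epitope, in which case I'd keep this hybridoma for peptide work and raise new ones against whole protein.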